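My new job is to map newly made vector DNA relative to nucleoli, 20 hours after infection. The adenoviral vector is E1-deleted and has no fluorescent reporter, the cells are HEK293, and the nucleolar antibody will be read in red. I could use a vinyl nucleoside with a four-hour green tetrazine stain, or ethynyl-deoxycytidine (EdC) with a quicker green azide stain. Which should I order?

The usual objection to a green stain is overlap with GFP, but this vector has none.

What I can't take for granted is that either tag reaches the DNA. Both are fed as inactive precursors, and whether a cell makes use of one depends on its own enzymes. Comparing staining times makes sense only once both tags are known to get in.

In HEK293, EdC doesn't get into adenoviral DNA in useful amounts. Narrow kinase specificity is the probable reason, though it's unproven. I'd save a few hours and get clear nucleoli with nothing to map against them, as though the vector weren't replicating.

I'll take the vinyl route, and be particular about both reagents. The nucleoside should be 5-vinyl-2′-deoxyuridine (VdU), at 50 µM from 16 to 20 hours. The probe should be acridine orange–6-methyl-tetrazine, whose intercalation speeds the reaction, because conventional tetrazine dyes miss the label. I'll fix, permeabilize and immunostain, then give fresh 50 µM probe in PBS for 4 hours at 37°C. On the first coverslips, I'll look for overlap with viral DNA-binding protein and signal above an infected, probe-only control.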